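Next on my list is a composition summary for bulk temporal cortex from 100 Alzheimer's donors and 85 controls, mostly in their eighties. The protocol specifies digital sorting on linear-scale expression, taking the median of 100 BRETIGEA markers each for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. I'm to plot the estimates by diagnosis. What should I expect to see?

I'll be trusting published gene sets to stand for quantities I haven't observed. That goes wrong when a set's members don't track one another, since the output then reflects which ones were picked. BRETIGEA's oligodendrocyte progenitor markers have this trouble, with correlations of only about 0.1.

But progenitors aren't in this protocol. My five types are the ones whose markers hang together, at roughly 0.4–0.8, and aged temporal cortex is just where they're known to be usable.

I'll run it as written. I expect neuronal estimates around 10–20% lower in Alzheimer's tissue and microglial estimates around 5–20% higher, and I'll label the plots as relative composition.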